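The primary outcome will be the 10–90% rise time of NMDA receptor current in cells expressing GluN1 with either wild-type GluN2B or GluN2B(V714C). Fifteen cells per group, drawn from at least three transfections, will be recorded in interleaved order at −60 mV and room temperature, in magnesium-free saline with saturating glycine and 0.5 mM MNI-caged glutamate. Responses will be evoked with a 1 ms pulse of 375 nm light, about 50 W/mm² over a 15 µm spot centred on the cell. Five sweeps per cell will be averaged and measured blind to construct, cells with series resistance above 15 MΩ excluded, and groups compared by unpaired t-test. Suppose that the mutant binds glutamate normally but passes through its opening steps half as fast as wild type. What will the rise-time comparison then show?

Rise time reports gating only if glutamate arrives and binds faster than the channels open. The flash delivers 5 J/cm², or roughly 10¹⁹ photons/cm². Even with the modest absorption and quantum yield of MNI-glutamate at 375 nm, this should photolyse much of the cage in the spot, releasing a few hundred micromolar glutamate. At an association rate of roughly 5 × 10⁶ per molar per second, binding takes about a millisecond, against a GluN2B rise time of roughly 10 ms. Delivery would have to be several times slower to mask the difference.

Diffusion might cut the response short, but clearing a 15 µm spot takes roughly tens of milliseconds, and the concentration starts about a hundredfold above the EC50. Receptors in the spot therefore stay saturated throughout the rise, while those just outside should add only a small, slower component.

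The comparison should show a clearly longer rise time in the mutant, approaching twofold, for example from roughly 10 ms to 15–20 ms. The ratio need not be exactly two, because reverse transitions and desensitisation also shape the rise, but the design should detect the slowing.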